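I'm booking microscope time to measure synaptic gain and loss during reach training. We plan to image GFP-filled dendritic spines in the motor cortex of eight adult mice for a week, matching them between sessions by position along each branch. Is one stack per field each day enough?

Matching by position treats every unpaired object as an event, which overcounts if ordinary objects often fail to pair. Wildlife surveys similarly exaggerate turnover when calls from outside a plot are logged as occupants.

The danger in synaptic imaging is an object that survives but changes address. Developing presynaptic puncta, even large ones, move, split and merge within minutes, and each relocation reads as a loss plus a gain. For them, daily stacks give only net density, and tracking takes rapid movies.

You, however, are scoring adult spines. Each is joined to its dendrite by a neck and doesn't travel along the branch, so position does identify it. Book one session per mouse per day, match the spines as planned, and calculate gains and losses for each animal.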